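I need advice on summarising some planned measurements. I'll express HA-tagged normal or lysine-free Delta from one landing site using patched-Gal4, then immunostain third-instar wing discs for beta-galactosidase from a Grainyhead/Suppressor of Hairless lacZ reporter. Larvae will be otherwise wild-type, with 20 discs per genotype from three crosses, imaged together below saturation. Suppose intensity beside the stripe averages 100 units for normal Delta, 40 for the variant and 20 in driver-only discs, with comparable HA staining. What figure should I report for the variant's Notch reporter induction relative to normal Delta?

Consider a cell beside the stripe. It already receives endogenous Notch signals and Grainyhead input, so it makes some beta-galactosidase without either transgene. Your driver-only value of 20 captures that, along with staining background. Dividing 40 by 100 would wrongly credit this baseline to the variant.

That cell then sees extra Delta on its neighbours for days and accumulates a stable reporter protein, so a few minutes of dissection will barely change the reading. Cells inside the stripe also experience cis-inhibition from their own Delta, but measuring beside it largely avoids this, provided you use the same side and matched positions in every disc. The shared landing site and comparable HA staining make expression differences an unlikely explanation for a gap this large.

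Report that the variant gives about 25% of normal Delta's reporter induction, calculated as (40 − 20)/(100 − 20), or a 75% reduction. Show all three raw means, with a confidence interval that includes uncertainty in the driver-only baseline and variation between crosses. Describe it as baseline-subtracted reporter induction in discs containing endogenous Delta, since accumulated beta-galactosidase need not scale exactly with signalling per ligand molecule.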